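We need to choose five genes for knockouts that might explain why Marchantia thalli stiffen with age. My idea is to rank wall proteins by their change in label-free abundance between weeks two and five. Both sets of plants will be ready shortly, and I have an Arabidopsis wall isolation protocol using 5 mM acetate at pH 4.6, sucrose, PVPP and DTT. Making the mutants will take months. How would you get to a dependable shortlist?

Fix the grinding buffer first, because your ranking depends on it. With only DTT as reductant, older thalli can give blackish extracts. Oxidized phenolics can modify proteins and obscure their peptides, so damage could masquerade as a decline with age. Gel filtration won't undo this, and an ordinary total phenolics value won't rule it out.

For both ages, add fresh 10 mM tris(2-carboxyethyl)phosphine (TCEP) plus 20 mM DTT to the PVPP buffer before any tissue is crushed. TCEP functions at a pH where DTT is probably too weak. Its hydrochloride will swamp your dilute acetate, so titrate back to 4.6.

Rehearse on the five-week plants, aiming for pale brown extracts and repeatable, well-defined bands. That check matters because support for TCEP rests on improved color and workable proteomics in this one species, with no quantified increase in recovery.

Budget roughly 4 g of young tissue and 35–40 g of old tissue per replicate, as older thalli yield about a quarter as much protein per gram. Analyze equal protein amounts, then shortlist predicted wall proteins that change consistently across biological replicates.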